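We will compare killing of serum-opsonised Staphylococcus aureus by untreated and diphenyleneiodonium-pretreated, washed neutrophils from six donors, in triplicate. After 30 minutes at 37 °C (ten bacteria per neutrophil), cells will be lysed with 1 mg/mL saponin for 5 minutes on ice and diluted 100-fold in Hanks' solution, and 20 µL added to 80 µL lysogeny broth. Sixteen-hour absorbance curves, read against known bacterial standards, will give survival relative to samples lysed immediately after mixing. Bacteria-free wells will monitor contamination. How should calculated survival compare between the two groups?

Your readout was built on free, healthy bacteria in broth, where a smaller inoculum takes predictably longer to reach a given absorbance. It assumes that survivors resume growth about as quickly as the standards and that nothing carried over inhibits them, so it is worth asking whether bacteria recovered from neutrophils meet those conditions.

Saponin could break that assumption if it injured the staphylococci. However, it permeabilises membranes mainly by binding cholesterol, which neutrophils have and S. aureus essentially lacks. Exposure is brief and cold, and the 100-fold and fivefold dilutions leave only 2 µg/mL in the well. Both groups and their time-zero references also receive the same treatment. To distort the comparison, saponin would have to harm oxidant-exposed survivors substantially and selectively, which is unlikely here.

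Diphenyleneiodonium can itself inhibit bacteria, but washing followed by a 500-fold dilution should leave far too little to delay outgrowth. Its inhibition of the neutrophil oxidase is effectively irreversible, so that will persist after washing.

The other concern is that survivors may remain clumped or attached to incompletely lysed cells. This can seriously distort colony counts, because several live bacteria produce one colony. In broth, each viable member of a small clump still contributes to growth, so your method is much less sensitive to it. Some extra lag in stressed survivors could exaggerate absolute killing, but it would most affect the untreated group and would not reverse the order.

You should therefore see higher calculated survival with diphenyleneiodonium-pretreated neutrophils, with their curves rising earlier than those from untreated cells. Efficient killing of S. aureus depends heavily on the NADPH oxidase, which the drug blocks while leaving phagocytosis largely intact. Some non-oxidative killing may remain, and uningested bacteria will narrow the gap at ten per neutrophil, but the direction should be clear when compared within donors.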